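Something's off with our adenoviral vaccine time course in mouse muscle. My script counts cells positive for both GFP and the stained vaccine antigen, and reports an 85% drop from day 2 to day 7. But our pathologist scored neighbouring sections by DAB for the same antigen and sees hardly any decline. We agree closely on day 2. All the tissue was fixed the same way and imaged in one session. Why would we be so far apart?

The likeliest reason is that your script requires GFP, while your pathologist scores antigen alone. If GFP fades or falls below threshold by day 7 while antigen persists, you would get exactly this pattern. The proteins can turn over differently, damaged fibres leak soluble GFP, and infiltrating phagocytes can pick up antigen without being transduced.

Rerun your existing images counting antigen alone, then plot GFP intensity within those cells. If the decline largely disappears, you have the explanation. Anti-GFP staining on a spare section can recover weak expression, and laminin plus F4/80 will show whether the antigen sits in fibres or macrophages.

If antigen-only counts still drop, inspect the day 7 segmentation overlays. Crowded infiltrates and small regenerating fibres can be merged or rejected by size filters, so retune against a few hand-counted fields. If the outlines look right, amplified DAB may be detecting weak antigen that fluorescence misses. Reset thresholds on uninjected muscle or add tyramide amplification.

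Also ask the pathologist to count the same regions, since broad grades can hide a decline, and check a day 7 slide without primary antibody for peroxidase or mouse IgG background.

I'd report antigen-positive and double-positive cells separately. To claim continuing expression, confirm with in situ hybridisation for the antigen transcript.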